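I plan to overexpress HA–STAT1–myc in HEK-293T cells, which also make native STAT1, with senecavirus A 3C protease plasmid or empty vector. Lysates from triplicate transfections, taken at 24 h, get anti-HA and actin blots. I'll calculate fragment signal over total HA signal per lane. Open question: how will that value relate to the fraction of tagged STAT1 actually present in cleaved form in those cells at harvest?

The HA tag is on the N-terminus, so each cut molecule leaves one shorter HA-bearing fragment, while its myc-bearing end is invisible on this blot. Intact and cleaved molecules therefore carry one epitope each, and HA signal counts molecules regardless of their length.

The cells also contain untagged STAT1, along with STAT2, and I wondered whether these could distort the value by competing for 3C. To divert much protease, they would have to occupy a substantial share of its active sites. That is unlikely when both the protease and the tagged substrate are overexpressed in 293T cells. More decisively, any competition would change how much tagged STAT1 really gets cut, and the blot would report that lower fraction correctly. Native proteins have no HA epitope, so they enter neither the numerator nor the denominator. Competition could matter for estimating an intrinsic cleavage rate, but it cannot separate this ratio from the quantity I am asking about.

The same reasoning applies if the fragment turns over faster than the intact protein. The ratio would understate how many molecules had ever been cut, but the question concerns those present at 24 h. Differences in loading and overall expression cancel because both bands come from the same lane, so actin serves as a check on the samples and does not enter the calculation.

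Fragment signal divided by fragment plus full-length signal should therefore approximate the cleaved fraction of tagged STAT1 at harvest, with ordinary blotting error. With prompt denaturing lysis, resolved bands and an unsaturated exposure, a value of 0.4 means that roughly 40% of the HA-tagged molecules, pooled across the transfected cells, are in cleaved form. Empty-vector lanes should read near zero, and the triplicates will show how much the fraction varies between transfections. No correction for native STAT1 is needed.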